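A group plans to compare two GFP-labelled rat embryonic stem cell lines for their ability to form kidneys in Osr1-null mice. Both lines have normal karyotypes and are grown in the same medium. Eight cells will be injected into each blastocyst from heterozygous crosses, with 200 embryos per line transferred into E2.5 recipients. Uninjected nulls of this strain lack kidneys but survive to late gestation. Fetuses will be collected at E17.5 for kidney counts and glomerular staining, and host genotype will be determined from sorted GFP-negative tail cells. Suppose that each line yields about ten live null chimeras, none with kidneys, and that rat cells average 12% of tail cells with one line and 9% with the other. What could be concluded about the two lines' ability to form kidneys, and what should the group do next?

Your 200 embryos per line should include about 200 × 1/4 = 50 nulls, so the ten scored would be a selected minority. The rest failed to implant, lacked rat cells, died or were misclassified.

Missing kidneys would not explain deaths, since uninjected nulls reach late gestation. However, extensive rat contribution can itself kill mouse embryos. Collection at E17.5 could therefore remove the chimeras most likely to make kidneys, and the similar averages of 12% and 9% might reflect what survivors tolerate.

Tail contribution also does not establish that rat cells reached the intermediate mesoderm. They might never have entered it, failed to respond to mouse signals, or formed rudiments that regressed. All three would look alike at E17.5, and normal karyotypes and shared medium exclude none of them.

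Could rescued nulls have been called heterozygotes? Sorting largely prevents this, unless rat cells silence GFP and your wild-type assay also recognizes rat Osr1. Failed glomerular staining cannot explain an absent organ.

You could conclude only that neither line produced kidneys in the surviving nulls under these conditions. You could not rank the lines or call them equivalent or incapable. Even a 26% rescue rate gives zero in ten about 5% of the time, since 0.74¹⁰ ≈ 0.05.

I would next repeat the comparison with collection at about E12.5, recording implantations and resorptions, and scoring GFP-positive, Six2-positive mesenchyme and ureteric branching in nulls and their chimeric littermates. Rudiments confined to highly chimeric, ailing nulls would implicate survival. Rat cells missing from kidney mesenchyme despite being plentiful nearby would implicate colonization, whereas cells present without branching would suggest failed induction.

I expect some earlier embryos to carry more rat cells than your survivors did. I am moderately confident of that, but unsure whether either line will form rudiments.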